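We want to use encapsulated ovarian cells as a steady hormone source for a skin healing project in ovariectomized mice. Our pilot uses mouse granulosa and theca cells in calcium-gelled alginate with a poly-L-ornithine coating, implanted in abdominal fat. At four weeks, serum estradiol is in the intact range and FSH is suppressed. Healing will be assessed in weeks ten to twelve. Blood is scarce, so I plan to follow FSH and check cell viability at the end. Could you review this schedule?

Serum FSH reflects several feedback signals from a graft, including inhibin as well as estradiol, so it can remain low while estradiol drops. In rats, coated calcium capsules can lose part of their estradiol output from roughly day 40-60, with unchanged progesterone, low LH, living cells and little fibrosis. Your checks could all pass while exposure wanes during the healing experiment.

Whether this happens in mice or at your site needs testing. Findings also conflict between labs for unexplained reasons, and uncoated subcutaneous calcium beads can sustain estradiol for twelve weeks.

Above all, spend your serum on estradiol, every week to day 90, with no thinning of the schedule after day 60. Use an assay validated at mouse concentrations, and rotate bleeds among satellite groups if volume limits require it. Add progesterone, FSH and LH as volume allows.

Consider making half the capsules with strontium chloride, keeping everything else the same. This may preserve output and avoid visible calcification, though the evidence is narrow and comes from rats. First pilot concentrations for capsule integrity, cell survival and secretion. Include mice with ovaries, plus ovariectomized mice given empty capsules of each formulation, because strontium has effects of its own, notably on bone.

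Summarize retention as R = (T90 − C90)/(T30 − C30). Here T is mean estradiol with cells and C is the mean with matching empty capsules, on days 90 and 30. A steady source gives about one. In repeatedly sampled mice, also compare slopes after day 40 between formulations.

Finally, recover capsules at about one and three months and stain for mineral with von Kossa. If deposits and an isolated estradiol fall appear only with calcium, suspect the gel and use strontium for the healing work, though calcification would remain an unproven mechanism. A decline with both gels, or rising progesterone, should send you to cell loss, oxygenation and luteinization.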